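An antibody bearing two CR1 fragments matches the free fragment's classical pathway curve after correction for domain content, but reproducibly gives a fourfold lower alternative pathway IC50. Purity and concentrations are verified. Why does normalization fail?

The likeliest explanation is avidity. Dividing by domain content assumes that each fragment acts independently, but two tethered fragments can engage neighboring C3b molecules and dissociate much more slowly. Alternative pathway amplification deposits dense C3b clusters, and its C5 convertase contains more than one C3b, which favors bivalent binding. Classical pathway inhibition can depend more on decay of C4b2a, where pairing may add little. A severalfold gain per domain in the alternative pathway alone is therefore what you would expect from an antibody carrying two CR1(1-10) fragments, although the mechanism is not proven. If your fourfold is per mole of antibody, only twofold remains to be explained after correction.

Two other causes are worth considering:

- The antibody may contribute by binding a complement component or the activating surface, concentrating CR1 where it is needed. Test the parent antibody alone, the antibody mixed with free fragment, and a fusion with irrelevant specificity. An advantage that disappears with the irrelevant fusion points to the antibody's binding.
- The assay conditions may hide a gain in the classical pathway. That assay usually uses much less serum, and if the inhibitor is titrating its target, the IC50 reflects domain count rather than affinity. Repeat each pathway at two or three serum concentrations that still give an unsaturated signal. Steep curves with IC50s proportional to serum support this, although convertase output also changes with serum.

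I would run those controls first, since they mostly need existing reagents. The decisive test for avidity is then the same antibody carrying just one CR1 fragment, which should fall back toward the free fragment's potency per domain. If making that is impractical, compare dissociation by SPR on low and high densities of immobilized C3b. An avid fusion should gain most on the dense surface. Keep the fusion in solution, because immobilizing it hides the effect.

Report IC50s both per molecule and per CR1 fragment, separately for each pathway, and treat the remaining difference as a real property of the construct. Set any potency limits separately too, and check for clipping if a later lot loses its alternative pathway advantage, even if its classical result passes. Because avidity depends on C3b density, confirm the advantage on a relevant cell surface before selecting a lead.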